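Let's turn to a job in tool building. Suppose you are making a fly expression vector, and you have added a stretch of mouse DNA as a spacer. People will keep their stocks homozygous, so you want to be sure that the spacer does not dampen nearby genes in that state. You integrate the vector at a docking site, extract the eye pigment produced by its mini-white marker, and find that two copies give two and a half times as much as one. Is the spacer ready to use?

You can't tell yet, because you don't know what the marker would have done without it. We all want to say that two copies should make twice the color. But at some docking sites, plain mini-white goes up far more, perhaps five or ten times. Those figures rest on little evidence, and color alone won't tell us whether paired copies activate each other or pigment just responds nonlinearly. So you check your own vector.

Put the version without the spacer into the same site. Measure one-copy and two-copy flies from both lines, all the same age and sex. Take one-copy pigment over two-copy pigment for the spacer line, and divide by that fraction for the plain line, keeping all four error bars in the calculation.

Imagine that the plain line rises tenfold. You get 0.4 over 0.1, which is 4, and your innocent-looking spacer is causing pairing-sensitive silencing. An answer near 1 would be reassuring, but only for the adult eye at that site. Try other sites before you distribute the vector.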